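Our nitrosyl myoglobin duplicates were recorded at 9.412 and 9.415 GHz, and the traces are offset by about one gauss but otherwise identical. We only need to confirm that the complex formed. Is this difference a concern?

No, that offset is just what the frequency difference predicts. Near g = 2, the resonance moves about one gauss per 2.8 MHz, so your 3 MHz gives 1.1 G. Small frequency changes are normal when you swap tubes and retune.

To overlay the traces, multiply the field axis of the 9.415 GHz spectrum by 9.412/9.415, or plot both against g. If your frozen samples show the usual ferrous nitrosyl myoglobin signal, with features near g = 2.08, 2.01 and 1.98, the complex formed and there is no need to rerun them.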